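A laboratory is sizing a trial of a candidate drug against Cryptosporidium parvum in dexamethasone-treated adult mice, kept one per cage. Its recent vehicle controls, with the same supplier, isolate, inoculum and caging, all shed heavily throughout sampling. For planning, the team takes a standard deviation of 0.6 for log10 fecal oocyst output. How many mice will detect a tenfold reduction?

A fecal count reflects how well infection takes hold, how much the drug suppresses it, and sampling noise. These act roughly multiplicatively, so define y = log10(mean count over time + 1) for every mouse, including nonshedders. Then y = baseline − drug effect + error.

Because y cannot fall below zero, the baseline limits the detectable effect. Isolation can lower that baseline severalfold or more and leave many mice negative. A calculation therefore fails when it borrows figures from grouped mice for isolated ones, and the remedy is housing in fours. Here the baseline comes from the laboratory's own singly caged controls, which shed reliably, so the ordinary calculation holds.

With n independent mice per arm, the difference in means has variance 2σ²/n. For 80% power at a two-sided 5% level, the effect δ must span 1.96 + 0.84 standard errors. Hence n = 2(2.8)²σ²/δ².

Setting σ = 0.6 and δ = 1 gives 5.6, or seven after allowing for the t distribution. No cagemates means no clustering correction. Use seven per arm, plus cover for losses, and keep the present caging.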